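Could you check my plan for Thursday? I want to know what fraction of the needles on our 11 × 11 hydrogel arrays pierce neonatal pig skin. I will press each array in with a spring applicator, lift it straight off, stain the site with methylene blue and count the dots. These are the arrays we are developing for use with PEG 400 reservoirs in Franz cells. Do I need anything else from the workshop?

You need nothing more. Restraint matters when an array must stay in the skin beneath a liquid reservoir, where a light, loose weight can leave it displaced and delivering nothing. Your arrays come straight off, so staying embedded plays no part in your measurement, and a clamped grid would add nothing. Use the same applicator setting throughout, stain for a fixed time, and wipe away surface dye. Divide the stained punctures at each site by 121, repeat on several pieces of skin, and go ahead on Thursday as planned.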